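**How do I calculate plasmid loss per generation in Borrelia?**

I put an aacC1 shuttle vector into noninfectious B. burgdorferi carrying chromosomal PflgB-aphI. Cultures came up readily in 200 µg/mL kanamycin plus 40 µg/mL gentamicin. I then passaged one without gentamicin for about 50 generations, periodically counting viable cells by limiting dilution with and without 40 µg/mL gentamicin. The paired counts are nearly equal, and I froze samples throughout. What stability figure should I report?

Most people would divide the selective count by the total and call this vector stable. However, PflgB-aphI alone can push the gentamicin minimum inhibitory concentration (MIC) up about fourfold, to around 80 µg/mL. Cells without your vector can therefore count as retaining it at 40. Your starting culture may never have been transformed.

First, titrate gentamicin in duplicate twofold steps against your kanamycin-resistant parent, with unmarked and aacC1 controls. Check motility after at least four days and color several days later. Choose at least 80 µg/mL, at or above the parent's MIC and well below the resistant control's. A dose of 160 is plausible but unvalidated, so verify that the parent fails to grow at your assay's highest density and full duration.

Next, passage your earliest stock at that dose beside the parent, and confirm the vector by PCR. If the stock was mixed or negative, restart with a verified clone. Otherwise, recount your frozen samples at the new dose. With resistant fractions F0 initially and Fg after g generations, apparent loss per generation is 1 − (Fg/F0)^(1/g).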